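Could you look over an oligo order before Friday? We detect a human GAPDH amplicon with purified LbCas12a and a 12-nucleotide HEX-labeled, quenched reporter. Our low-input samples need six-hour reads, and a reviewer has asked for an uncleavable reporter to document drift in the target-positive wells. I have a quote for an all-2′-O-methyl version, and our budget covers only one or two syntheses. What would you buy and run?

Most people would order that version or an all-phosphorothioate one, yet both remain substrates for activated LbCas12a. Your drift curve would include real cleavage.

Spend the money on locked nucleic acid (LNA) at all twelve positions. Cheaper LNA/DNA mixtures are cut more slowly or at preferred sites, and six hours gives them time to leak. The data behind this are few and other groups' findings are mixed, so test your batch.

First, set up 50 nM enzyme, 50 nM guide and 20 nM amplicon at 37 °C. Read the LNA and DNA reporters separately at 200 nM for eight hours, each with a no-target partner. Compute (F − F0)/(Fmax − F0), using the target well as F, its partner as F0, and a complete digest of 200 nM matching DNA reporter as Fmax. You want zero within noise for LNA and a strong rise for DNA.

Then repeat at 500 nM, stopping samples along the way at 65 °C for 10 minutes. Run a 20 percent polyacrylamide, 8 M urea gel. If the full-length band persists without fragments, send the reviewer both results.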